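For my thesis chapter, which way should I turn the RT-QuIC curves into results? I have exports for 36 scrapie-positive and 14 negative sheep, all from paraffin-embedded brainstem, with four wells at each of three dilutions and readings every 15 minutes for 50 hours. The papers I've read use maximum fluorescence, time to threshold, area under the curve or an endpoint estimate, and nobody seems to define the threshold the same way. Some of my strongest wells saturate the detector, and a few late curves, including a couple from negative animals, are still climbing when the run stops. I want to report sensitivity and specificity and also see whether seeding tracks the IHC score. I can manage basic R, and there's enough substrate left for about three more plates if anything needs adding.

Use time to threshold as your basic measurement, giving a positive or negative call per animal for accuracy and a rate for comparison with IHC. Maximum fluorescence and area under the curve are both distorted by saturation and unfinished curves, whereas the crossing time survives both. Three dilutions will rarely bracket an endpoint.

There is no standard threshold, so state yours and apply it throughout. I'd use each plate's mean baseline plus ten standard deviations, taken from early readings after warm-up and before any rise, and require three consecutive readings above it. Plot it over the curves to check that it clears drift. Call an animal positive when at least two of four wells cross by the cutoff time at one chosen dilution. Use your lab's dilution and cutoff if they are established for fixed tissue; otherwise take the full 50 hours and the dilution that best separates positives from negatives. Check where your late negatives fall, since fixed brain can react spuriously at 10⁻² to 10⁻³ tissue (a 10% homogenate is 10⁻¹). Around 10⁻⁴ may be cleaner, but sheep brainstem needs its own comparison. Late curves count if they cross in time, including those from negative sheep. Show how results change at 30 and 40 hours and at the other dilutions, since picking the best combination afterwards flatters the assay.

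Report sensitivity and specificity by animal, with exact intervals from binom.test. Even 14 out of 14 gives a lower limit of about 77% for specificity.

For IHC, convert each well to a rate, 1 divided by hours to threshold, with zero for wells that never cross. Average the four wells, and use Spearman's correlation among the 36 positives only, as including negatives would inflate it. Use the same dilution for everyone, avoiding the most concentrated if negatives react there or it is slower than the next.

I'd use the first plate to repeat the late-reacting negatives and borderline positives from new scrolls, reporting those repeats alongside the original calls. Trim each block with a new blade and sample with another, because microtome carryover can recur on repeats and should be excluded before you settle the dilution. Spend the other two on additional negative sheep, if you can get blocks, with a few positives alongside. That tightens your weakest estimate and tests the rule on fresh data.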